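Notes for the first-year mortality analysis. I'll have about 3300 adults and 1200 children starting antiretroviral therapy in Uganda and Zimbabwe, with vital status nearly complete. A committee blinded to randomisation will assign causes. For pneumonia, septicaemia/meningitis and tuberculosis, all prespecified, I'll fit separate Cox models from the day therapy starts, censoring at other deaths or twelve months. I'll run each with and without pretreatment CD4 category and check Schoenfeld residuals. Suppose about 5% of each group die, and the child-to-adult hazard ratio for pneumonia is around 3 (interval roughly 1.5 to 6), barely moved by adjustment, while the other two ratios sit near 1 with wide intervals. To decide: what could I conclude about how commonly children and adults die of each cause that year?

The step that most needs examining is censoring at other deaths. It yields cause-specific hazards, which describe death rates among those still alive, whereas the question concerns the proportion dying of each cause. The two can diverge when competing deaths remove many more people from one group. Here, about 95% of each group survive the year, so the populations at risk never differ by more than about 5%, even if the timing of deaths differs. That is negligible beside a threefold ratio with an interval of 1.5 to 6. Nearly complete vital status likewise leaves little room for distortion through losses.

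Assigning causes is another step that can alter the result. Blinding to randomisation does not conceal age, and pneumonia, tuberculosis and septicaemia can be hard to distinguish. Producing the whole excess would require about two-thirds of the children's pneumonia deaths to have received another label had they been adults. Some differential labelling is possible, but nothing given suggests that much, and a childhood excess of fatal pneumonia is clinically plausible.

Adjustment for CD4 changes the question to a comparison within categories, so the unadjusted ratio is the one relevant to how commonly each group dies. Their agreement indicates that the recorded CD4 mix does not explain the excess.

Provided the residuals show no marked departure from proportionality, the hazard ratios can be read as approximate first-year risk ratios. Death attributed to pneumonia was about three times as common in children, plausibly 1.5 to 6 times, despite similar overall mortality, implying that other causes together were somewhat less common. Septicaemia/meningitis and tuberculosis show no clear difference, although the wide intervals do not establish equality. Cumulative incidence estimates for each cause will supply the absolute percentages and should tell the same story.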